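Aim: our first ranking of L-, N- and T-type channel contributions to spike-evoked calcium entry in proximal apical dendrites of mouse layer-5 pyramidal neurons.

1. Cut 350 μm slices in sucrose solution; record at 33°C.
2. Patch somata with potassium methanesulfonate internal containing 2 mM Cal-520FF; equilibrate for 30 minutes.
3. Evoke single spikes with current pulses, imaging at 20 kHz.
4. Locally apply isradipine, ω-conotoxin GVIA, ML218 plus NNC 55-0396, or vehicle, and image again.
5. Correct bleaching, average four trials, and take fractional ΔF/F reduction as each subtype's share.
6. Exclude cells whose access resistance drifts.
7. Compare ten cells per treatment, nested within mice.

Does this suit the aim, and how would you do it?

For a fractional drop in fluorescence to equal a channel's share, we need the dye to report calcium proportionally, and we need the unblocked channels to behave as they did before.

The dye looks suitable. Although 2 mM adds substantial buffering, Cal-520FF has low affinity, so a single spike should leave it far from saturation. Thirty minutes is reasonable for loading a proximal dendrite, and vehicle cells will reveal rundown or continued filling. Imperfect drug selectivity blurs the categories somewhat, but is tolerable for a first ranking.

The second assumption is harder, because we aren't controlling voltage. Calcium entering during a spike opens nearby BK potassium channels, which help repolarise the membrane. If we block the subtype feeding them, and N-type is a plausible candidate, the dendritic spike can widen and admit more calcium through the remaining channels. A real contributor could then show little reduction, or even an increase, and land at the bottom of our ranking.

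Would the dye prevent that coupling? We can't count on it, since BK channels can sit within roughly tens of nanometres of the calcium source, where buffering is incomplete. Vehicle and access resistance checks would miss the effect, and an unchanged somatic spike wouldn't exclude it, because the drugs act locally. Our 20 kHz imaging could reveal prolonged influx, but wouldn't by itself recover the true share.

We should also ask whether BK is the only route by which a blocker could alter the spike. Calcium activates SK channels too, and a drug that removes inward current, on or off target, could lower the peak. A lower spike would recruit fewer of the unblocked channels, making the blocked subtype look more important than it is. So even with BK blocked, a large drop with the T-type mixture need not mean large T-type influx. Findings differ among labs and cell types, and we can't assume either the size or the direction of the error. We have to see the spike where we measure the calcium.

I would add voltage-dye imaging at that dendritic location, at 20 kHz with identical drug application, comparing spike height and width before and after each blocker in roughly ten cells. For any blocker that raises calcium or widens the spike just after its peak, I would also retest calcium and voltage against a baseline in 1 μM iberiotoxin, labelling that estimate as specific to BK blockade. We would rank only reasonably selective effects that leave the local waveform unchanged. Wherever it changes, we would report the net drug effect and leave that channel's share unresolved.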